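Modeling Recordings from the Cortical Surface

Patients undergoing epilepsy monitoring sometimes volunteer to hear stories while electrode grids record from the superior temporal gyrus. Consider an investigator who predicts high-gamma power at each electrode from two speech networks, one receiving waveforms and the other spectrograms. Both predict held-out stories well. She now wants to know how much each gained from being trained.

A quick comparison against weight-permuted copies could overstate both gains. Default initialization usually gives small, full-rank matrices that transmit most of their input, whereas permuted trained weights can discard it. Saturation is the suspected cause, though the evidence is limited. Scoring both controls reveals the penalty for a given network.

The appropriate control is therefore each architecture as initialized by default, over several seeds, with fixed preprocessing retained and no learned weights or normalization statistics. The gain is the trained score minus this control's score.

To validate a control, regress high-gamma power on that network's own input, using the same lags. Its early layers should score about the same. A large shortfall warrants a search for saturated or inactive units.

Also report a strong acoustic baseline, selected on validation stories from representations including log-mel and cochleagram features. The untrained waveform network may legitimately trail this baseline, since its own input is a poor linear predictor. Expect its gain to be much the larger, probably in part because training teaches it something resembling a spectrogram.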